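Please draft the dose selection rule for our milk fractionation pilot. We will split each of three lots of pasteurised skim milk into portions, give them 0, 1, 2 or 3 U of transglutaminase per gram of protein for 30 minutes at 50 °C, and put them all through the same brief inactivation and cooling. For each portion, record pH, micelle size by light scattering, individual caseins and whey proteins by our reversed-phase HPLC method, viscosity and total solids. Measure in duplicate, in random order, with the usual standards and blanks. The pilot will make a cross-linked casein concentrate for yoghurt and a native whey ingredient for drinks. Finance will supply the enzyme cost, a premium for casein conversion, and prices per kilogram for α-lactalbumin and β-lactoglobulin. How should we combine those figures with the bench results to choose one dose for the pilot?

The arithmetic is simple enough: I add the casein premium to the whey value and subtract the enzyme cost. My doubt is whether the HPLC numbers mean what Finance will be pricing. Transglutaminase removes casein monomers from their peaks, but the resulting oligomers survive reducing sample buffer and can still elute, probably as broad material that may run under α-lactalbumin and β-lactoglobulin. Higher doses could then earn twice, once for conversion and again for whey that isn't there. I can't be sure of overlap on our gradient, but ordinary standards and blanks contain no cross-linked casein, and duplicates would agree on the error.

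Inactivation raises a related risk. Assuming we use heat, it can denature whey, which a denaturing whole-milk assay would still count even though we couldn't sell it as native. Real enzymatic loss of whey is probably modest, because the folded proteins are poorer substrates than casein, but overlap could hide that too.

Carrier in the enzyme powder may nudge total solids, though hardly enough to matter at these doses. Micelle size may barely move because cross-linking is mostly internal, so a flat result wouldn't contradict conversion.

I'll therefore take the whey figures from a pH 4.6 supernatant of each portion, run on the same HPLC and corrected for dilution and precipitate volume. That should remove cross-linked casein and denatured whey together. Conversion will be monomer loss in the unfractionated sample against the same lot's zero dose. For each dose, net value per tonne of milk is the conversion premium plus each soluble whey mass times its price, minus enzyme cost. Among doses whose pH, size and viscosity suit the plant, we pilot the lowest whose mean falls within one standard error of the best, using paired differences across the three lots. If that is zero, the enzyme hasn't shown that it pays.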